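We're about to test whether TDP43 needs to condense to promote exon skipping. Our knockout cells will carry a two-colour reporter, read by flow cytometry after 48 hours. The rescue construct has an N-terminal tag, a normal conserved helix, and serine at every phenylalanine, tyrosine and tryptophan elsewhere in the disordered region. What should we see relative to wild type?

Your construct removes three kinds of residue for a single purpose. Whenever a component serves two processes, taking it away stops both, and the result looks like a single effect. In the enzyme AMPK made in bacteria, replacing one cysteine also removes a phosphate that steadies a drug-binding pocket, possibly because oxidation of that cysteine drives self-phosphorylation. A working enzyme can then seem deaf to drugs.

Your unintended casualty is a contribution to splicing that is separate from condensation. Skipping will drop almost to the level of a domain deletion, and you would be tempted to call condensation essential.

The trouble lies outside the helix you have saved. The two flanking tryptophans support skipping, yet TDP43 still makes droplets when they are replaced. Order a construct with only the disordered segments' phenylalanines changed to serine, which prevents condensation at little cost to skipping. Add a tryptophan-only mutant to show the converse. For each, plot the skipping signal divided by the constitutive signal against tag abundance, and compare with wild type at equal expression.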